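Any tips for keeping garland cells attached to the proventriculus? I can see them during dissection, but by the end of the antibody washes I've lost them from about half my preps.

Leave more tissue around them and do the final dissection after staining. The garland is only loosely tethered where the oesophagus enters the proventriculus, so an isolated proventriculus easily sheds it. I would tear the larva across just behind the middle, turn the front half inside out and clear only enough fat body to expose the cells. Keep the oesophagus connected to the mouthparts and leave a length of midgut behind the proventriculus. The carcass then shelters the cells and gives you something safe to hold. Avoid pulling the gut taut, which can loosen the garland even though it still looks attached.

Fix promptly in fresh 4% formaldehyde in PBS for 20 to 30 minutes at room temperature, with the tissue fully submerged. If your antibody needs heat or methanol fixation, expect more brittle preps and handle them even less.

For the washes, keep everything in one glass well and change the liquid under the dissecting microscope with a fine tip, leaving enough to cover the tissue. Add buffer down the wall and never draw the preps into a pipette. Three or four 15 minute soaks, either still or on a very slow shaker, are usually enough, and are much kinder than tumbling in a tube. About 0.1% Triton or Tween, if your staining tolerates it, stops the tissue sticking to plastic and forceps.

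At the end, move each carcass by its cuticle into mountant on the slide, cut the oesophagus well in front of the garland and remove the rest. Support the coverslip with spacers so that it doesn't shear the cells off.

On the next run, count the garlands after fixation and after each set of washes. Early losses suggest dissection damage, while gradual losses suggest rough washing. Check with DAPI too, since the binucleate cells can become hard to see after detergent. If you still lose them, use small mesh baskets, or settle freshly dissected tissue onto poly-L-lysine slides and fix and stain it there.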